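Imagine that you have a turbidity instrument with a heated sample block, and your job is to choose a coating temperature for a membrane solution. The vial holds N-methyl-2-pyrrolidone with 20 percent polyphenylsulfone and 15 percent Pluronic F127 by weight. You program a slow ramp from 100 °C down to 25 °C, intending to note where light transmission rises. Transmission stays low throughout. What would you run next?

A flat, cloudy trace can mean that the whole scan lay on one side of the phase boundary. This mixture demixes when heated, and it has two phases from 20 °C until the solvent boils, so scanning hotter gets you nowhere. Cap the vial and take it down to about minus sixteen. Try overnight, as the timing is unsettled. Then let it drift back to room temperature and read it with the heater off. It should now transmit light, because the phases are slow to re-form. That clarity is metastable, so coat soon, and keep all heat away.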